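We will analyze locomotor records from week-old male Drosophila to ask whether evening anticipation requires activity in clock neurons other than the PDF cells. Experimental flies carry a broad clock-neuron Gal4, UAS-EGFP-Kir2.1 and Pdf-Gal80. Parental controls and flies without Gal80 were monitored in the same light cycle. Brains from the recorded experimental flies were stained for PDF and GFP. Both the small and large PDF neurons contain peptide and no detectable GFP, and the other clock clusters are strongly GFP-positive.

A hasty report could blame the other clock neurons for a change really caused by residual Kir2.1 in the PDF cells. That error arises when a Gal80 named for a marker is too weak for the driver in the cells being spared, and a line from a co-expressed gene is then worth trying. Here the channel itself is tagged, and it is undetectable in both PDF groups of the very flies recorded, while the intended targets express it. Pdf-Gal80 is doing its job, and the standard analysis will proceed.

For each fly that survives the recording, we will average activity across days after acclimation. The evening anticipation index will be the counts in the last three hours before lights-off divided by the counts in the last six. A value near 0.5 indicates no buildup.

Treating each fly as one observation, we will compare the experimental genotype with each control and report differences with confidence intervals. A reduction relative to both parents will be attributed to silencing the driver's PDF-negative neurons.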